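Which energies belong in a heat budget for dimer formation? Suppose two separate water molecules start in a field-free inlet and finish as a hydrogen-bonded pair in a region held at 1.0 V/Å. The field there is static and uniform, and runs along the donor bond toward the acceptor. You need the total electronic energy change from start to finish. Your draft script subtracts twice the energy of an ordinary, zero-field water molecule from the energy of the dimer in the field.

The script makes the right subtraction. Zero-field monomers cause trouble when the question is how strong a hydrogen bond is within a field. Each molecule is stabilized by the field even without a partner, and that stabilization would be counted as binding. Your molecules, however, begin in a field-free inlet, and you want the energy change for the whole journey. Their stabilization on entering the field belongs in the answer.

1. Choose one level of theory for both ends of the process. A workable choice is CCSD/aug-cc-pVTZ for structures, followed by CCSD(T) energies extrapolated to the complete basis set limit.

2. Optimize a single water molecule with the field switched off, and compute its final energy. Double this to obtain the energy of the starting state.

3. Set up the dimer with a field of 1.0 V/Å, or about 0.01945 atomic units, along the donor O–H bond. Check your program's sign convention so that the field points toward the acceptor.

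4. Optimize the dimer with the field on, and confirm that the wavefunction and geometry have converged. Compute its final energy in that field, at the level used for the single molecule.

5. Calculate ΔE = E_dimer(1.0 V/Å) − 2E_water(0). A negative value means that the final state lies lower in energy. To convert hartrees to kJ per mole of dimers, multiply by 2625.5.

6. Label the result with both states, so that a reader can see that it covers entering the field as well as pairing up. Substituting monomers computed at 1.0 V/Å would drop the first of those contributions and leave your budget incomplete.

Keep the zero-field reference in the script, and enter ΔE in the budget as the total electronic energy change from the inlet to the bound pair.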